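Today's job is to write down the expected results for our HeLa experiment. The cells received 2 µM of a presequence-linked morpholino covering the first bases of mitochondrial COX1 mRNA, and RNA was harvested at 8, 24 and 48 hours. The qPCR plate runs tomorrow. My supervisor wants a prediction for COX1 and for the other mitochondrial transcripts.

I predict an early, strong drop in COX1 mRNA with the others steady, even though morpholinos cannot cleave. I would expect no drop with an internal-site oligo or in isolated mitochondria. Lost translation may be responsible, but labs inexplicably find lower, higher or unchanged COX1 mRNA with ribosome inhibitors, so I must check our cells. I will calculate 2^(−ΔΔCt) against nuclear and untargeted mitochondrial references, and confirm silencing by labeling new proteins under emetine. Any other target needs its own measurement, since its RNA might stay level despite successful silencing.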